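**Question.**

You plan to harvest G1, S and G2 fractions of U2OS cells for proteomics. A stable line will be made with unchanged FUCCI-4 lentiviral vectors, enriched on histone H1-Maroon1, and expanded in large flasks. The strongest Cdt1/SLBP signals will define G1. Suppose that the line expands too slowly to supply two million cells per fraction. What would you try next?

**Model answer.** The cells are chosen for carrying a label on an essential structure, yet are supposed to represent the unlabelled parent. A reporter is itself an intervention, and may shift the process it displays. In nematode lin-42 mutants, some multicopy markers suppress early formation of adult skin ridges, possibly by competing for a regulatory factor, while another marker leaves it intact.

We should therefore ask whether one component is responsible. Stable H1-Maroon1 can impair U2OS proliferation, for reasons not yet established. Adding flasks might supply the numbers, but would risk presenting proteomes of poorly cycling cells as normal.

Rebuild the line, deleting H1-Maroon1 before packaging, since Cdt1, SLBP and Geminin resolve all three fractions. Add separate resistance markers, select for four to seven days, and see whether growth matches the parent's. Also redefine G1 as Geminin-low with moderate SLBP and modest Cdt1. Discard cells with the strongest Cdt1 and SLBP, which would contaminate that fraction with quiescent or senescent cells.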